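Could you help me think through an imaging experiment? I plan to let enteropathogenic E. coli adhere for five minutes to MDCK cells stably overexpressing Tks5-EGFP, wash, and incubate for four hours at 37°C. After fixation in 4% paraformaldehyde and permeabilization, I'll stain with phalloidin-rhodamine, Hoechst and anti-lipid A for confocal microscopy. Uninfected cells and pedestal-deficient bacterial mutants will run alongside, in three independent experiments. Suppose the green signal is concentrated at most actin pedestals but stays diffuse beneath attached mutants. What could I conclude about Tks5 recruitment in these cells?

The first thing I wonder is whether EGFP could be taking Tks5 to the bacteria. For that, the tag would need an affinity for something in the pedestal, and EGFP has no appreciable affinity for actin, Tir or the plasma membrane. Its weak tendency to dimerize might reinforce an existing cluster, but would hardly choose where that cluster forms. Tks5, meanwhile, has a phosphoinositide-binding PX domain and five SH3 domains, and associates with Nck and N-WASP, both central to EPEC pedestals. I think Tks5 is much the likelier source of the targeting.

Could a pedestal look bright simply because it holds extra cytoplasm? The mutants wouldn't settle that, since they lack the protrusion. However, pedestals are narrow, and a freely diffusing protein in one should look no brighter in a confocal section than a comparable volume of cytoplasm. Filling could produce faint outlines, but is a poor explanation for signal clearly above the cytoplasmic level. Cells expressing EGFP alone would show that baseline, and I'd expect little enrichment in them.

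I also consider overexpression, which can populate weak binding sites. That limits what I could say about the amount of endogenous Tks5 recruited, but it doesn't undermine an observation about these cells, especially when the same line shows nothing beneath attached mutants.

So I'd conclude that Tks5-EGFP is recruited to EPEC pedestals in these MDCK cells by four hours, and that bacterial attachment alone is insufficient. Recruitment depends on pedestal formation or on the bacterial functions that the mutants lack. I couldn't yet say whether Tks5 responds to Tir signalling or to the assembled actin, whether it binds a bacterial protein directly, or whether pedestals need it. Staining endogenous Tks5 would extend the finding to normal expression levels, and depletion would test whether it is required.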